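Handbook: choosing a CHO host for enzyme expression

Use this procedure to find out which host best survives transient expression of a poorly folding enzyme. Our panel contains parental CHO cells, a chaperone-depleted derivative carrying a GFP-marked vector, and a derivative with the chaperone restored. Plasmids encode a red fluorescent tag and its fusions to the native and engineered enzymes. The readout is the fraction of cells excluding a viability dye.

1. Give each host four treatments: reagent without DNA, tag, native enzyme and engineered enzyme. Use the actual derivatives, because an integrated vector can change what a host tolerates.

2. Run flow cytometry at 48 hours, gating transfected samples on red cells. Omit that gate for no-DNA samples, which lack the tag, and confirm that uniform gating preserves the ranking.

3. Compare raw no-DNA viabilities, since the reagent may harm some hosts more.

4. Divide every construct's viability, including the tag's, by its own host's no-DNA viability. This step matters most. A host short of chaperones may be killed by the tag too, so an enzyme-to-tag ratio can make a fragile host look robust.

5. Use enzyme-to-tag ratios only if the tag scores close to one in all hosts. Otherwise, rank hosts by the step 4 values and display the controls alongside, because those values capture the whole cost of expression.

6. Blame the engineered changes only if that enzyme does worse than the native one.

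This precaution rests on limited fibroblast work, so let step 4 show how much it matters in CHO cells.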